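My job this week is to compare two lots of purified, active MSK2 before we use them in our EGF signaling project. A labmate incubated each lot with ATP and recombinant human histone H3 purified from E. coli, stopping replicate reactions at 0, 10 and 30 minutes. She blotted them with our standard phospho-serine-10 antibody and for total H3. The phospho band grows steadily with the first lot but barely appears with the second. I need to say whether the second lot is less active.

Many antibodies to phosphorylated serine 10 lose their grip when the neighboring lysine 9 is dimethylated. That matters in starved fibroblasts, where the EGF response can sit on dimethylated tails and I would want a peptide-validated H3K9me2S10ph antibody beside the standard one.

Does it matter in these tubes? The H3 was made in E. coli, so it arrives without lysine 9 methylation, and purified kinase with ATP cannot add any. Nothing is there to mask the phosphate. Our standard antibody is the right probe, and I can read the weak band as weak phosphorylation.

I'll confirm that the reactions contained equal amounts of enzyme and that the exposures are in the linear range. Then I'll subtract background, normalize to total H3 and compare the initial slopes. If the gap holds across replicates, I'll report that the second lot is less active on H3.

When we move into cells, I'll try both antibodies myself, since reports on which form responds are inconsistent. Today's comparison needs no extra reagent.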